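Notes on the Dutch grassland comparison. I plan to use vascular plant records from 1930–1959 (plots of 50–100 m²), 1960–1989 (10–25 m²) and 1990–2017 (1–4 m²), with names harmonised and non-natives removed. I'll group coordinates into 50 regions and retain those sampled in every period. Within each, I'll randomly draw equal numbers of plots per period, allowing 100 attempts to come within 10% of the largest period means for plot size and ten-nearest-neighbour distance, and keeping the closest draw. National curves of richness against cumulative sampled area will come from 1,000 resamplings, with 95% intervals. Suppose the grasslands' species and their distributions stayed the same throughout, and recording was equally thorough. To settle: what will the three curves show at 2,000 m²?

Suppose we finish with three well-separated curves from unchanged grasslands, despite clean names, shared regions and equal plot numbers. Which step let us down? Let's work back to the matching. The plot size ranges don't overlap, so no draw can bring 1–4 m² within 10% of 50–100 m². After 100 attempts we simply keep the closest failure, and the analysis carries on. That is certain to happen here.

Does plotting against cumulative area rescue us? At 2,000 m² we have 20–40 early plots, 80–200 middle plots and 500–2,000 recent plots. The early sample can't even visit all 50 regions, if all are retained. Grassland species are patchy, so enlarging a plot mostly adds more of the same community, whereas scattered small plots encounter new soils, moisture levels and management. For this to be negligible, species would have to be mixed almost randomly across the country, which they aren't. Residual differences in spacing could alter the gaps, but are unlikely to offset a roughly thirtyfold difference in sites visited. Resampling just repeats the bias.

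So at 2,000 m² we should see 1990–2017 highest, 1960–1989 intermediate and 1930–1959 lowest, probably with clearly separated intervals at the extremes, giving a false rise in richness. Comparing equal plot counts instead would favour the large early plots. We need comparable plot sizes, or nested-plot data to calibrate the size effect at equal numbers of locations, before reading any gap as change over time.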